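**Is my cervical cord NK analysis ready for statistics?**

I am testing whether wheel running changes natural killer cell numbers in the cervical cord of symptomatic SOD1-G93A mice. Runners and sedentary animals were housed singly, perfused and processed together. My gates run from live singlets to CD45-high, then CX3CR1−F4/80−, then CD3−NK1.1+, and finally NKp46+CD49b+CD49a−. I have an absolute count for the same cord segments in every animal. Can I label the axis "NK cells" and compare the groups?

**Best answer**

Your CX3CR1−F4/80− step comes before NK1.1, and you finish by requiring NKp46 and CD49b. That supports the label, so go ahead.

Misidentification becomes a risk when CD45, CD3 and NK1.1 are the only markers used on symptomatic cord. Microglia and macrophages in that tissue can display NK1.1, apparently through real expression, and a change in them can look like a change in NK numbers. Your sequence has already removed those cells, and the CD49a step deals with type 1 innate lymphoid cells. Findings on myeloid NK1.1 are not uniform between labs. You can check it by viewing NK1.1 on your excluded events, although the answer will not alter your counts.

Plot one point for each animal and report the difference between runners and sedentary mice with a confidence interval. Welch's t-test is reasonable if the values are roughly normal, and a log transformation can help if they are positive and skewed. Put the gating sequence in the legend, and interpret any difference as a difference in NK cells recovered from cervical cord.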